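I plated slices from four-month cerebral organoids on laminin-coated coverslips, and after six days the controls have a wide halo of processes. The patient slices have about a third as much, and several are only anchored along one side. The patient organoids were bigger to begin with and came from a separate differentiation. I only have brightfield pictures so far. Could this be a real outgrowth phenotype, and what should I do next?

It could be real, but poor attachment is likelier, since processes only grow out where tissue touches the coverslip. Check whether the patient slices waited longer before plating, as a few days floating can leave slices less able to stick. Next come a larger necrotic core in the bigger organoids and differences between differentiations.

First, use your pictures to compare process length and density along attached edges only. If the gap disappears, attachment probably explains it. Then run a live/dead stain on spare slices, and stain the rest for SMI-312, GFAP and FOXG1, because halos can be glial and batches can differ in identity.

Repeat with fresh slices from similarly sized organoids, plating both lines 1 to 3 hours after cutting on poly-D-lysine plus laminin, in minimal medium overnight. If they still lift, anchor them with a little Matrigel. I'd believe a deficit that persists, scored blind, across three side-by-side differentiations, ideally with an isogenic control.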